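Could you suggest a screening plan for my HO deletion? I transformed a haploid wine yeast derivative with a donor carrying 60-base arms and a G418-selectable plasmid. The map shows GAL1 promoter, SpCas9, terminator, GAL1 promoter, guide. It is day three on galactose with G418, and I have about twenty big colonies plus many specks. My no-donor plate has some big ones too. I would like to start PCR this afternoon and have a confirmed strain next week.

Please put the plates back at 30°C for another day or two, because the specks are your better candidates. Your map lists GAL1 twice, and recombination between those copies tends to give fast-growing, mostly unedited colonies. They probably retain drug resistance without the cost of cutting and repair. The same process could explain the big no-donor colonies, so do not redesign the guide on that evidence.

Once they are pickable, take twelve small colonies from uncrowded areas, labeling them by size before you streak them out. Add four big ones as a separate group. The preference for small colonies rests on a few related vectors, and this will show roughly how strongly it holds for yours.

Amplify across HO with primers lying beyond the 60-base arms, and send only clean deletion products for sequencing. For later rounds, call the edited share of small colonies p and test ln(0.05)/ln(1 − p), rounded up, for 95% odds of a hit. A share of one quarter would require eleven.

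Finally, let the clone lose the plasmid and confirm that it grows like its parent.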